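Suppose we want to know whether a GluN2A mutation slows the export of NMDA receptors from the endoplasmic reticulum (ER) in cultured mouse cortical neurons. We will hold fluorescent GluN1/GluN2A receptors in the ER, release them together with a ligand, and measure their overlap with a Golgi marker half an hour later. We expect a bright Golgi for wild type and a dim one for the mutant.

That prediction assumes that healthy receptors pile up in the Golgi. In HEK293 cells, GluN1/GluN2A gets to the plasma membrane within about an hour with no detectable pileup, so overlap can make a perfectly good receptor look stuck. Laboratories differ on this result, and neurons may behave differently, so our first job is to watch wild type.

Fix neurons at 0, 15, 30 and 60 minutes after release. At each time, stain an extracellular tag on unpermeabilized cells. On parallel coverslips, divide mean receptor intensity inside the Golgi by that outside. Run GluN1/GluN3A too, since in HEK293 cells it gathers there by about half an hour. Should that control stay flat, or nothing reach the surface, examine your release and staining before interpreting anything.

Notice that surface staining reports delivery whatever route the receptor takes, whereas overlap is useful only if wild type's own Golgi signal rises. So once we have confirmed arrival in our neurons, we will compare mutant and wild type by surface stain divided by total receptor fluorescence at 60 minutes.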